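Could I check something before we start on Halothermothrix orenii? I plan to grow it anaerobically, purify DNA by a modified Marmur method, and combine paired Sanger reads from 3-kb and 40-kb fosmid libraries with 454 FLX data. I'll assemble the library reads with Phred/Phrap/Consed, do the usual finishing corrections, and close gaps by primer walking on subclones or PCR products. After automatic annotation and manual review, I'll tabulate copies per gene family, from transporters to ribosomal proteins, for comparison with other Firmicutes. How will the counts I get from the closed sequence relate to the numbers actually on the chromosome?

Let's ask how a gene could be lost or gained between the chromosome and our table. First, some fragments clone poorly in E. coli. But 454 sequencing needs no cloning, and we close gaps with PCR products, so those regions should cost us finishing time without costing us genes.

Next we have repeats. Phrap could collapse two copies into one, or spread reads from one region over two locations, apparently duplicating even a block of ribosomal protein genes. What would let that survive finishing? Suppose we draw a false duplication of about 10 kb. Read depth falls to roughly half across both copies, any invented junction lacks support from the 3-kb pairs, and the spanning fosmids look about 10 kb too long. A collapse gives us doubled depth and conflicting pairs. These are the discrepancies that routine finishing resolves. We would mainly struggle with near-identical arrays approaching fosmid length, which are uncommon and would affect few families.

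So we should expect the counts to match the copies on the sequenced chromosome, apart from a few annotation decisions about pseudogenes, short genes and family boundaries. Go ahead, using the same family definitions across the Firmicutes. If a normally single-copy gene appears twice, with normal depth and consistent pairs, we should count it twice.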